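Plaque tests are used to establish which bacteria a phage can reproduce in. A plaque, however, appears only if successive infections spread through the agar, and some phages produce progeny without achieving this. Their hosts are missed unless multiplication is measured directly in broth. In general, each extra accomplishment that a test requires is another way for a real positive to be lost.

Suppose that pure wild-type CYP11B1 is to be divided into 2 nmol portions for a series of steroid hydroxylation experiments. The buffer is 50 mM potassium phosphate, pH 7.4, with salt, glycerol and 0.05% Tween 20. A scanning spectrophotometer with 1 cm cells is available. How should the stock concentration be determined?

The conventional choice, a CO difference spectrum, resembles the plaque test. Folded enzyme must also be reduced, just as a multiplying phage must also spread. Any left ferric is omitted, so the portions would be too large and activities per nanomole exaggerated.

Because dithionite achieves only partial reduction of CYP11B1, even at saturating substrate, measure the ferric enzyme itself. Dilute to about 1 µM, add 400 µM 11-deoxycorticosterone and confirm that the peak moves completely to about 392 nm. The stock in µM equals A393 × dilution factor / 0.096. To corroborate it, give a second aliquot 5 mM Cymal-5 without steroid, then dithionite and CO. Apply the usual difference coefficient of 91 mM⁻¹ cm⁻¹ only once absolute spectra show full conversion.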